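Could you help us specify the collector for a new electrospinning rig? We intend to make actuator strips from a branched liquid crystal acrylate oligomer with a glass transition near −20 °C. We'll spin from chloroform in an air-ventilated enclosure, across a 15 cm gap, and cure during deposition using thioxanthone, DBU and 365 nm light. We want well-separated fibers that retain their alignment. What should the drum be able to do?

Design it around the fact that your material can't harden by drying. It needs new bonds to hold its shape. With anything of that sort, measures that restrain molecular motion also tend to restrain bond formation, so an attempt to keep the structure still may simply leave it vulnerable for longer.

Your fibers will fuse and their mesogens will lose direction until enough acrylate ends have joined, with oxygen interfering throughout. If you build solely to keep the drum cool, you may commit yourselves to slow curing, and to strips that merge, actuate weakly or wash away.

Give the drum a means of heating. For these oligomers, collection near 50 °C can improve definition and alignment together, apparently because the gain in cure rate exceeds the gain in flow. Treat that temperature as a starting point, since the evidence is modest and no optimum has been established.

Fit an adjustable infrared lamp and a way to read the surface temperature. Aim for a chamber near 26 °C, a surface speed near 8 m/s and UV at 0.4 W/cm². Measure the uncured oligomer's clearing point and stay below it. Then commission the rig with paired heated and unheated runs, washing the mats in dichloromethane before checking shape by electron microscopy and alignment by polarized microscopy.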